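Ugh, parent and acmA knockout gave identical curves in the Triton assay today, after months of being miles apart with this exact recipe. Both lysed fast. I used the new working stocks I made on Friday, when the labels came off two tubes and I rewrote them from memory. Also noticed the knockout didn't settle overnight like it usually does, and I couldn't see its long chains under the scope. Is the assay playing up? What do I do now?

The assay is probably fine, and your "knockout" is almost certainly the parent. Long chains and settling are hallmarks of an acmA mutant, and losing both along with slow lysis, just after relabelling, points to the stocks. A simple swap would have reversed the curves, so you probably have parent in both tubes, or a mixture dominated by it.

- Set aside all of Friday's stocks and flag any results obtained from them.
- Streak both strains from the original masters, and streak the two suspect tubes alongside.
- Run colony PCR on several colonies from each with primers flanking the acmA mutation, including known parent and a no-template control. Parent-sized bands from the "knockout" confirm the error, and both colony types mean a mixture. If the knockout carries a resistance marker, selective plates are a handy check too.
- Grow verified colonies overnight, check that chains and settling are back, and repeat the assay with the recipe unchanged.

If the master is also wrong or mixed, recover a PCR-confirmed knockout colony from it or an older stock, or request the strain again. I'd only remake the Triton buffer if a verified, chain-forming knockout still lyses fast.

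Make the replacement stocks one strain at a time, using cryogenic labels applied to dry tubes before freezing.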